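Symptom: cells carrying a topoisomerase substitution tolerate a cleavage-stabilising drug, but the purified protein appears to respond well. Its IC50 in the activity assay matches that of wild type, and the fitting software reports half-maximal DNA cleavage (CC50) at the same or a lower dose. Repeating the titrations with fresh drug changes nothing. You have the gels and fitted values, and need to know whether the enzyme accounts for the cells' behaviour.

Likely cause: the variant may trap very few cleavage complexes even at saturation. CC50 only locates the midpoint of its own curve, and a drug can inhibit catalysis normally while producing little breakage.

Remedy: first exclude a weak preparation by checking drug-free activity. Titrate both proteins to saturation at equal enzyme and DNA concentrations. Measure the induced product, nicked plasmid for single-stranded breaks or linear plasmid for double-stranded breaks, as a percentage of input. Turn off any scaling to each curve's maximum.

Fit cleavage = baseline + A × c^h/(CC50^h + c^h), with drug concentration c, Hill slope h and each protein's own drug-free baseline. Compare the net heights as A(variant)/A(wild type), with replicate errors.

Interpretation: a severalfold drop, such as fivefold or more, supports resistance despite a low CC50, which is unreliable on a nearly flat curve. Report smaller drops as partial responses. The evidence covers only a few bacterial enzymes and gives no validated threshold, so check in otherwise identical cells. If both height and potency are preserved, look for another cause of tolerance.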